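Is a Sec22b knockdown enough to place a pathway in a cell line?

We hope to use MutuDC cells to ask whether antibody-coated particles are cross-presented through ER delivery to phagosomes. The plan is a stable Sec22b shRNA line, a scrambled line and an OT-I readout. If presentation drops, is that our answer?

First co-stain Sec22b with IRAP and with syntaxin 6 in both lines, using matched, unsaturated confocal settings, and plot each marker against Sec22b per cell. In GM-CSF mouse marrow dendritic cells, hairpin TRCN0000115089 virtually eliminates peripheral staining for these storage endosome markers while sparing TAP and LAMP. IRAP deficiency alone speeds phagosome maturation and impairs cross-presentation. The staining loss isn't established for your line, so let the plots guide you. Markers retained in well-depleted cells make this confound unlikely. If they fade markedly, claim only a knockdown effect until other evidence implicates ER delivery.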